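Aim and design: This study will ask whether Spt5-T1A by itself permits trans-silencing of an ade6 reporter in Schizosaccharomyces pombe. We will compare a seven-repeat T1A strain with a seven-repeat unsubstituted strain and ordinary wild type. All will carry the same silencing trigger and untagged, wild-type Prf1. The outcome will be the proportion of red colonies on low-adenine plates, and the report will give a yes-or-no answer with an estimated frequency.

Use the seven-repeat strains as planned, and compare their silencing frequencies directly. T1A alone yields a few percent silenced colonies with either seven repeats or the native eighteen, so a full-length rebuild would not change the answer.

Repeat number becomes decisive when T1A is combined with tagged Prf1-R227A to assign pathways. In that setting, shortening acts as a further mutation and creates strong synergy that is absent at native length. Our strains all have normal Prf1, and our question involves no genetic interaction.

We will plate approximately 1,000 cells of each genotype in four independent replicates, which should provide a few dozen red colonies per T1A replicate. Plates will be scored blind to genotype after the same incubation time. For each replicate, we will divide red colonies by total colonies and subtract the corresponding fraction in the unsubstituted seven-repeat control. We will report the mean difference, its 95% confidence interval and the array length.

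An increase whose interval lies above zero will be taken as showing that T1A alone permits trans-silencing.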